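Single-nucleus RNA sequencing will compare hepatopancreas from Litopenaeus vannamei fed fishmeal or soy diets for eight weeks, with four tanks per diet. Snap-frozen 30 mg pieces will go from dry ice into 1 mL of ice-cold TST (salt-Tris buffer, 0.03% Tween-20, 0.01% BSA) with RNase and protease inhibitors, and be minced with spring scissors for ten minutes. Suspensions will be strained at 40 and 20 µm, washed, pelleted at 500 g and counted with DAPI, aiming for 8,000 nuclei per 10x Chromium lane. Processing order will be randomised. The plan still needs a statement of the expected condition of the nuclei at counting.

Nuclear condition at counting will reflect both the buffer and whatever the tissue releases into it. The buffer comes first, because a detergent dose is mild only relative to the tissue receiving it. Tween is there to open cells, yet these pieces are soft and will already have been frozen and thawed. Any nuclei freed at the outset will meet detergent and scissors for the full ten minutes, and enzyme inhibitors offer no defence against either.

That identifies a risk without giving its size, which is known only from experimental findings in frozen shrimp hepatopancreas. Thawing in salt-Tris buffer is enough to release the nuclei, and adding the usual Tween tends to degrade them severely, although the evidence is only qualitative.

The expected condition under the present protocol is therefore ruptured or blebbing nuclei, probably too poor to load. The method should change to detergent-free buffer and about two minutes of mincing and pipetting, keeping both strainers. Before study samples are thawed, spare tissue should be prepared both ways and the stained nuclear outlines compared.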